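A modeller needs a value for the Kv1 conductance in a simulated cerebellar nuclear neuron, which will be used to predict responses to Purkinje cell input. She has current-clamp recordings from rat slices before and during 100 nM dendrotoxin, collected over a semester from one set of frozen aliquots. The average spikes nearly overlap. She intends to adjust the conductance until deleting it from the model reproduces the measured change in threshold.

Such data arise when active toxin blocks some fraction of the channels and the cell settles at a new voltage. Block lowers threshold, while any accompanying depolarization inactivates sodium channels and raises it. As a rough linear approximation,

measured threshold change = −fE + kΔV + noise.

Here f is the fraction blocked, E is the fall produced by complete block, ΔV is the interspike depolarization, and k is the rise in threshold per millivolt of depolarization. The proposed fit assumes that f is one and ΔV is zero. If f is lower or ΔV is positive, the fitted conductance will be too small. Each term therefore calls for a step.

1. Establish activity first. Frozen aliquots may weaken within weeks, and as f approaches zero, no number of cells can reveal E. Plot effect against time since dissolution. A decline suggests decay, but a flat plot from uniformly old stock says little.
2. Test leftover toxin through the same perfusion system, looking for increased spontaneous inhibitory currents in Purkinje cells. Success supports the recordings, whereas failure cannot date the loss. Repeat unverified recordings from stock older than about four weeks with fresh, tested toxin. That limit rests on one laboratory's retrospective observation, so it provides no decay curve for correcting f.
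3. Make ΔV zero. With fast synaptic transmission blocked, measure spontaneous rate without injected current, then inject steady current to restore the control interspike voltage.
4. Reduce the noise, because E may be only 1.5 to 4 mV. Average at least 50 peak-aligned spikes per condition, read threshold at 10 V/s, and inspect each cell.
5. Fit the conductance to the verified, voltage-matched changes, reproducing the same holding procedure in the model. Carry their confidence interval into the predictions.

Without evidence of active toxin, leave the conductance undetermined, since these traces cannot justify a value near zero.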